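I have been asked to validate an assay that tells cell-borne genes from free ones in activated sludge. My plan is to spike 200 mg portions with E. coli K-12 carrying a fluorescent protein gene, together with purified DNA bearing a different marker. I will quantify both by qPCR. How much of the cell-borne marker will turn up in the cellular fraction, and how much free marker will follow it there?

My instinct is to wash the sludge and bead-beat everything left, but that would shortchange the cellular signal. Freshly spiked bacteria yield more DNA when separated first, and for sludge the version that puts the solids back is best.

So I will give each portion 5 minutes in 1800 µL of PBS with 5 mM EDTA. Next come 5 minutes in 200 µL of 0.125% trypsin, and 5 more after adding 50 µL of 0.125% trypsin inhibitor. Both washes end with 10 minutes at 500×g. The combined supernatants get 30 minutes at 10,000×g, and I lyse that pellet together with the solids. Every spin is at 4 °C.

I expect around half a percent of the free DNA to cross over, against a few percent with the cells-only recipe.

Other labs' experience is mixed, so I need my own comparison. I will run triplicates with solids, without solids, and washed but unseparated, then measure native 16S neat and diluted. The highest-yielding preparation is the one I will validate.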